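Holding a condition constant does not make it neutral, because the things being compared may have different working ranges.

Indole, for example, helps Pseudomonas withstand an antibiotic, but mutations can raise or lower the concentration required. Tested only at the parent strain's dose, a mutant may appear to have lost the response altogether. The shift possibly arises because indole both stresses cells and rouses their defences.

A second example comes from labelling exposed DNA with an enzyme. Raising the reaction temperature weakens promoter signal from fresh nuclei but strengthens it from formaldehyde-treated ones, perhaps because crosslinks stabilize them. The conventional temperature thus makes treated nuclei look worse than they need to.

The chemistry is unrelated, but both comparisons count distance from an optimum as a shortcoming of the sample.

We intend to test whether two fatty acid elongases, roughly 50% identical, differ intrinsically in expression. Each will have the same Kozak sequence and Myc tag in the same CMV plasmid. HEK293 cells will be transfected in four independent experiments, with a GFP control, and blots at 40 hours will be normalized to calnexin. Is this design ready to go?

Once more, two candidates meet a single setting that may suit only one. The elongase sequences take the place of the strains or nuclei, and the plasmid that of the dose or temperature. A mismatch would make one elongase seem inherently scarce in all four experiments, without disturbing GFP or calnexin.

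The design needs an addition. A vector can limit one coding sequence far more than a related one, and a wide gap can disappear in another backbone with the same promoter. The 5′ untranslated region may be responsible, although this is unproven and it is not known how often the effect occurs.

Clone both elongases into a second vector that differs between promoter and start codon, keeping the tags and Kozak sequences. Run the four constructs side by side from at least two plasmid preparations, with lysate dilutions to confirm that strong and weak bands are measurable. Calculate the normalized elongase ratio within each vector. If it changes, report vector-dependent expression, and if the gap persists, proceed to mRNA and turnover measurements.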